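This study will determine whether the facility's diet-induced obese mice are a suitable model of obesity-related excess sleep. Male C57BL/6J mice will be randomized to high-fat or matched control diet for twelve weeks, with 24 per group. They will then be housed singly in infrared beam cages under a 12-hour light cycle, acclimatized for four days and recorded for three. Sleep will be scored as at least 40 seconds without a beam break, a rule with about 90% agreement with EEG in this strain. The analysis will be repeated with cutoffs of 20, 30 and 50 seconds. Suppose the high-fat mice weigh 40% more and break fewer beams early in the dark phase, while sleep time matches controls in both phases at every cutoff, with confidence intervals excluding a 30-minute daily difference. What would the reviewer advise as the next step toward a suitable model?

The diet has clearly produced obesity, and with 24 mice per group and such tight intervals, I cannot blame the result on too few animals. Four days of acclimatization should have removed most of the response to a new cage. The familiar worry with heavy mice is that sitting still gets scored as sleep, but that alone would create an apparent excess, and none appeared.

Could a real excess go unseen? A mouse resting awake and a mouse asleep both leave the beams unbroken. If lean mice spend part of their still time awake, and obese mice spend that same time asleep, the two get identical scores. This is a plausible way for sleepiness to show itself, since an animal already resting is the one most likely to doze. The reduced activity early in the dark phase does not settle it, because fewer beam breaks may simply mean less running during active bouts.

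The 90% agreement with EEG reassures me less than it first sounds. Ten percent of a day is 144 minutes, nearly five times the difference the intervals exclude, and agreement in the strain does not establish that the errors stay the same after a 40% weight gain. If controls had ninety minutes of quiet waking counted as sleep and obese mice had only thirty, a full extra hour of real sleep would vanish. Changing the cutoff shows that the result does not hinge on choosing 40 seconds, but no cutoff can reveal what happens within several motionless minutes.

I am therefore confident that the groups spend similar time immobile, and unsure whether they sleep equally. Lengthening the diet or switching strains now could discard a model that already works, then put its replacement through the same inconclusive test.

I would advise keeping this model and recording EEG with EMG in a random subset of both diet groups, after full recovery from surgery. Its suitability should be decided on that direct measure of sleep.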